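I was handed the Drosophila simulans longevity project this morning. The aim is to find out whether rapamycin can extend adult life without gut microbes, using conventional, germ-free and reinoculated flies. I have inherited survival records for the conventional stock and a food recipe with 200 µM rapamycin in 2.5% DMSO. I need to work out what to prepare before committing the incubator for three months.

That solvent level has to go first. In melanogaster, 2.5% DMSO can kill germ-free adults while sparing conventional ones. If simulans behaves similarly, solvent deaths could bury any lifespan benefit, and a solvent-free arm would merely tell me why I had wasted the cohort.

I'll build around 0.25%. Dividing 200 µM by 0.0025 gives an 80 mM stock, added at 250 µL per 100 mL. I must see it dissolve before filtering. Failing that, I'll lower the dose or disperse the drug in food.

I can't assume 0.25% is harmless, because that figure comes from one strain of another species. I'll pilot it against plain food in germ-free males and females separately, on our diet, ideally for the full lifespan.

All three groups get the new level, so I need fresh conventional curves. Each also gets vehicle and plain-food vials, as reinoculated flies could be sensitive too. If vehicle shortens life anywhere, I'll go lower and repeat. Otherwise, I'll compare the gains over each group's own vehicle.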